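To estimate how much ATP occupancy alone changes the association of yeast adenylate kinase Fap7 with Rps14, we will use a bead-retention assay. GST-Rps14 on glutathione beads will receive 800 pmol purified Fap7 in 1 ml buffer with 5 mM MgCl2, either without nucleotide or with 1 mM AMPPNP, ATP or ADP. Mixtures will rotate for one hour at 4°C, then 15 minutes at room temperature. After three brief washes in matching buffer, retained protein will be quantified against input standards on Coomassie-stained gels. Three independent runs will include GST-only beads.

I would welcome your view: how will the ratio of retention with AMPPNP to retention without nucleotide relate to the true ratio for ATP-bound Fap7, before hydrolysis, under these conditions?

The comparison depends on AMPPNP occupying Fap7 and producing a state resembling the ATP-bound one. The first risk is that it binds too weakly, leaving the protein effectively nucleotide-free and making an effect of binding appear to require hydrolysis. Here magnesium is present in excess, and 1 mM analogue is more than a thousand times the 0.8 µM Fap7. For illustrative dissociation constants of 10 to 100 µM, occupancy would be roughly 99 to 91%. Losing half the occupancy would require a constant near 1 mM, which is possible but is not the expected behaviour of a P-loop ATP site supplied with magnesium. Matching washes maintain occupancy during separation.

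The second risk is imperfect mimicry. Replacing the bridging oxygen with NH slightly changes geometry and hydrogen bonding, and some ATPases respond differently as a result. However, the adenosine, three phosphates and magnesium coordination are retained, and nothing given points to a different Fap7 conformation. Hydrolysis of the analogue should be negligible over this mostly cold incubation. A different result with ATP would not by itself discredit AMPPNP, because that sample can turn over and accumulate ADP-bound protein.

The third concern is that retention is not affinity. If the complex is much tighter than 0.8 µM and survives washing, even a severalfold affinity change could leave retention almost unchanged. That would matter for a ratio of dissociation constants, but the same saturation and wash losses would apply to genuinely ATP-bound Fap7, so they do not bias the comparison requested.

The AMPPNP-to-no-nucleotide ratio, after subtraction of GST-only background, should therefore approximate the true retention ratio for ATP-bound Fap7 before hydrolysis, with any incomplete occupancy moving it somewhat towards one. A value near one would mean that occupancy changes retention little under these conditions, without establishing that affinity is unchanged.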